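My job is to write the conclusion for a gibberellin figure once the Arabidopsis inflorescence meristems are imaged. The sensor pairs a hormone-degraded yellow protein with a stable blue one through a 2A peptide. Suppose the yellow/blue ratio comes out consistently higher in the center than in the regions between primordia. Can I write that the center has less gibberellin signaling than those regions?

Yes, I should report lower signaling at the center. The worry with this reporter design arises when a low central ratio is taken as high signaling, because a degron-free version also dips there, for reasons unknown. My supposed result runs the other way, with the center having the higher ratio. If the sensor shares that dip, it could only have narrowed the gap, so it cannot have created it. I will compare the ratios as usual and conclude that the center signals less than the regions between primordia.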